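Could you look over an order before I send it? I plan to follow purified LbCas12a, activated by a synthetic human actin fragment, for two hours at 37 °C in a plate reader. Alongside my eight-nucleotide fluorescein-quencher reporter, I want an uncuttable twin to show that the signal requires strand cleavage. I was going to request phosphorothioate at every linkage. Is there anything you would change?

Yes, change the twin to locked nucleic acid (LNA) at all eight positions. Activated LbCas12a still cuts all-phosphorothioate reporters, so yours could light up and wrongly suggest that signal arises without cleavage. Swapping to 2′-O-methyl leaves the same weakness, whereas full LNA stays dark for hours.

1. Keep the same dye and quencher, and leave no position as DNA. Even well-placed partial LNA allows slight cutting.
2. Test the delivered batch, because not every lab sees the same behavior from these chemistries. Read the twin and your ordinary DNA reporter for four hours, each with and without the actin fragment. The twin's two curves should coincide while the DNA takes off with target.
3. For direct evidence, incubate 500 nM twin with 50 nM LbCas12a, 50 nM crRNA and 20 nM target at 37 °C. Stop timed aliquots at 65 °C for 10 minutes and run a 20% polyacrylamide, 8 M urea gel. Look for a lasting full-length band with no cleavage products.

Send the order with full LNA in place of phosphorothioate.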